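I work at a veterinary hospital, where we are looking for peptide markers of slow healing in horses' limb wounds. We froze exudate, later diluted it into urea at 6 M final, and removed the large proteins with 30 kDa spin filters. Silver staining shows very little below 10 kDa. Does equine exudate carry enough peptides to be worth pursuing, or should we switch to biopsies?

Bands in a filtrate come only from peptides that were free to cross the membrane. Anything held on large proteins or the filter is missing, however small it is. With human wound fluid, urea alone gives poor recovery, so your faint lanes do not yet justify biopsies.

Divide one horse's untreated exudate into three 100 µL lots. Dilute each with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Supplement one to 0.05% RapiGest and another to 0.1% trifluoroacetic acid, keeping the last plain. Rest them at room temperature for 30 minutes, filter through prerinsed 30 kDa regenerated cellulose for 30 minutes at 14,000 g, and collect a 100 µL buffer rinse into each filtrate.

Examine all three by silver-stained Tricine gel and by LC-MS/MS without digestion. Fuller lanes after supplementation would show that the preparation was hiding peptides. Adopt the condition with the highest unique peptide count. These settings rest on limited evidence, so this check is how you establish whether they suit horses.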